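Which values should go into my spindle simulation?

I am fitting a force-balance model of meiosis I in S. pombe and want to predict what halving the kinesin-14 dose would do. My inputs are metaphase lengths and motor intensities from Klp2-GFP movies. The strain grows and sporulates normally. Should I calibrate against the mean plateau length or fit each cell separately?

Best answer: Either fit could build partial motor loss into your baseline. Klp2-GFP can lengthen the meiosis I metaphase spindle despite healthy growth and spores, and can alter mitosis too. First film tagged and untagged strains through rich-medium mitosis, mating-medium mitosis and meiosis I. Compare lengths, timing and defects separately in assembly, metaphase and anaphase, watching for delayed bipolarity. Use intensities only from phases that agree, trying another tag if none does. Calibrate plateau length on untagged cells, and only then simulate halving the dose.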